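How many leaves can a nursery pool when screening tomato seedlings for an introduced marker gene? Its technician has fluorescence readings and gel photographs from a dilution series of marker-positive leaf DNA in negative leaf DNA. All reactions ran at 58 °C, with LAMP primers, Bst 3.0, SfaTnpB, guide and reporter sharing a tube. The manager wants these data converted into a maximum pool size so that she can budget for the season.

These readings arise when LAMP product activates a nuclease, which then cuts reporter after reporter. Fluorescence therefore requires working nuclease but less DNA than a visible ladder does.

**Question 1. Can the existing series establish the pool size?**

It would probably understate it badly. At 58 °C this mixture can amplify well yet remain dark. Heat inactivation and inhibition by excess amplicon are both possible explanations.

**Question 2. What must be settled first?**

The temperature must be reset below SfaTnpB's stand-alone tolerance of about 55 °C. Compare reporter signal over blanks at every second degree across 42–54 °C. Check whether primers and polymerase weaken cleavage with heat-inactivated amplicon, and dilute them if so. Then use replicate 40-minute dilution series to find the setting with the lowest reliable detection limit and clean blanks. Anticipate roughly 48 °C, but support for that figure is narrow, so let the dilutions decide.

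**Question 3. How is pool size then calculated?**

Divide the target concentration that a weak positive leaf gives in the reaction by the new detection limit, assuming equal leaf contributions. Round down, allow a safety margin, and verify real positive and negative pools by qPCR before budgeting.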